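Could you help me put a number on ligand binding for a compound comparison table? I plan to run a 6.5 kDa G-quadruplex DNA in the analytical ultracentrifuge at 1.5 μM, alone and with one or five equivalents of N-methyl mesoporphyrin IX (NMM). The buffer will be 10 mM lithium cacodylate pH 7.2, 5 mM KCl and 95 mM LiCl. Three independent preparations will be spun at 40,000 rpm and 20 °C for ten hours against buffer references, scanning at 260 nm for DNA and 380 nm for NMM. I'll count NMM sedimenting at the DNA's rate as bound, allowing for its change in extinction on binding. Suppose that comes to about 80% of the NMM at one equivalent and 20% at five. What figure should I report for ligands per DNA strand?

The figure follows from tracking where the NMM goes. At one equivalent, 1.5 μM enters the cell and 80% travels with the DNA, giving 1.2 μM bound, or 0.8 per strand. At five equivalents, 7.5 μM enters and 20% travels with the DNA, giving 1.5 μM bound, or 1.0 per strand.

Before the spin, some free porphyrin could stack on itself. To mimic the complex, however, a molecule of about 0.6 kDa would need to form aggregates of very roughly ten or more units that happened to sediment at the DNA's rate. NMM carries negatively charged propionates, and its N-methyl group bends the ring, so extensive stacking is unlikely at these concentrations. Small stacks would trail behind the DNA and large particles would pellet early. The numbers also argue against aggregation, since free NMM rises twentyfold, from 0.3 to 6 μM, while the co-sedimenting amount barely increases. That is the behaviour of a saturating site.

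During the spin, the complex could shed ligand and leave it behind. However, it moves through solution that still contains slowly sedimenting free NMM, which maintains occupancy. The first mixture implies a dissociation constant of roughly 0.08 μM for a single site, predicting about 99% occupancy in the second, just as observed. At the detector, the change in extinction on binding is already allowed for, and the 380 nm signal is free of DNA absorbance.

The table should report about one NMM per DNA strand, a 1:1 stoichiometry, with measured occupancies of 0.8 at one equivalent and 1.0 at five in this buffer. The fall from 80% to 20% simply reflects excess ligand remaining free once the site is filled.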